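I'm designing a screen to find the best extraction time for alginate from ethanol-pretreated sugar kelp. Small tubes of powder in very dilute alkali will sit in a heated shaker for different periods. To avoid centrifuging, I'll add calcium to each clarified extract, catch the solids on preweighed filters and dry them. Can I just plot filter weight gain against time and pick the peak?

Find out what the filters catch first, because changing the collection method doesn't purify the solid. With this kelp in 0.01 M NaOH at 65 °C, crude calcium precipitates measure about 5% mannuronic acid or lower and contain more fucose than that. Some alginate remains in the liquid as well. The odds are that your weight gain would overstate alginate, and its peak need not be the alginate peak.

Run a larger batch at a short and a long extraction time:

1. In triplicate, combine extract 1:1 with 2% w/v CaCl₂ and refrigerate overnight at 4 °C. Filter, keeping the filtrate.
2. Wash half of each cake. Obtain dry mass and ash for washed and unwashed material.
3. Reserve a filtrate sample, then precipitate the remainder with four volumes of ethanol. Weigh that solid dry.
4. Hydrolyse all the fractions, with a known alginate in parallel. For dry material, adapt an hour at 30 °C in 72% w/w sulfuric acid, using 3 mL per 0.3 g, then an hour at 121 °C at 4% acid.
5. Neutralise and quantify fucose, mannuronic acid and guluronic acid using anion-exchange chromatography with pulsed amperometric detection. Correct both acids for the known alginate's recovery.

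What you do next depends on the results. If washing lowers the ash and leaves almost pure calcium alginate, with little in the filtrate, add a wash to your screen and plot weights. Do likewise if counting guluronic acid and correcting for recovery shows that the washed cake was nearly pure after all, again with little dissolved.

If the cake is still low in alginate, or the filtrate carries appreciable uronic acids, try a sugar-based yield first. For each whole precipitate, calculate 100 × dry mass × corrected total uronic acid fraction × 0.907 ÷ dry kelp mass, where 0.907 converts free acids to polymer. Add the calcium and ethanol values and choose your time from that curve.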